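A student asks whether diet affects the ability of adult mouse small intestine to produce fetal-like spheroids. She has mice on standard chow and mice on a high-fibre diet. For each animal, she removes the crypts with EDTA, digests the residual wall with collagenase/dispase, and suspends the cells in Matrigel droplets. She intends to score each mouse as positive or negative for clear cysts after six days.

A quick reading would blame diet for negatives caused by plating.

**1. Why are negatives misleading here?**
Immediate embedding prevents surface attachment, leaving only about a third of mice productive.

**2. What should she do instead?**
She should lay the cells on set Matrigel in liquid EGF/Noggin/R-spondin medium, wait one hour at 37°C, remove the liquid gently, and then add covering gel. Nearly every normal mouse should yield spheroids, although she should check this single-laboratory finding with split digests.

**3. Would gel beneath her droplets suffice?**
No. The cells would remain suspended, and they need to attach before being covered.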